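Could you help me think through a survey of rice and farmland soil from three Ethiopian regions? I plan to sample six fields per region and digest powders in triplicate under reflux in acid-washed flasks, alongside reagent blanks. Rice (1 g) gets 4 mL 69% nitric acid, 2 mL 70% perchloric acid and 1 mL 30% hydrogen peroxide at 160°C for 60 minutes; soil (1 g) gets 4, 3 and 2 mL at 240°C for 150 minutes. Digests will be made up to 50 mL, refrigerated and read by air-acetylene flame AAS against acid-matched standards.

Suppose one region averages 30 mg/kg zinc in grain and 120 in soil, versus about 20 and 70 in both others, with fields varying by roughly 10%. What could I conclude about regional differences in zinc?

The first thing to settle is whether differences this large could arise in the digestion flask, through either loss of zinc or contamination.

Loss is unlikely to matter. Unlike mercury, zinc is not appreciably volatile from oxidising acids at these temperatures, and its nitrate and perchlorate salts are very soluble. Reflux limits spray losses, and an occasional spattered flask would stand out among the triplicates. Any modest shortfall in recovery would also apply to all three regions, leaving their ratios much the same.

Zinc is a common contaminant, but consider the amounts. With 1 g samples, the regional gap represents an extra 10 µg per rice flask and 50 µg per soil flask. That much would have to enter one region's digests consistently while missing the other regions and the blanks, which is implausible with shared reagents and acid-washed glassware.

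The solutions also suit flame AAS. Grain digests will contain 0.4 to 0.6 mg/L and soil digests 1.4 to 2.4 mg/L, all well above the detection limit, although the soil digests may need diluting into the linear range.

Your replicates are the six fields, so average each triplicate first. With 10% variation between fields, the standard error of each regional mean is roughly 4%, far smaller than the gaps you describe. A one-way ANOVA with Tukey comparisons should separate the high region clearly from both others.

You could conclude that the sampled fields in that region really are richer in zinc, with about 1.5 times as much in the grain and 1.7 times as much acid-extractable zinc in the soil, while the other two regions are similar. The parallel rise is consistent with a greater soil supply contributing to higher grain zinc.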